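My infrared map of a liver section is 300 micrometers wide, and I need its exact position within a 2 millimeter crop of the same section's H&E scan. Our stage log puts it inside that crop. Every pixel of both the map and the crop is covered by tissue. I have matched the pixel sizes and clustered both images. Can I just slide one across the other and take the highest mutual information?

Yes, you can. Mutual information is drawn toward background when candidate windows contain glass or holes, because it credits tissue lying on empty space as agreement. Such searches need a penalty on those pairings. Your map and crop are tissue throughout, so that penalty would be zero everywhere.

At each offset, tabulate the joint label frequencies and compute MI = Σ p(x,y)·log[p(x,y)/(p(x)p(y))]. Take the maximum, searching rotations too if the slide could have turned. Then look at the overlay of internal structures and make sure that changing the cluster counts leaves the peak in place.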